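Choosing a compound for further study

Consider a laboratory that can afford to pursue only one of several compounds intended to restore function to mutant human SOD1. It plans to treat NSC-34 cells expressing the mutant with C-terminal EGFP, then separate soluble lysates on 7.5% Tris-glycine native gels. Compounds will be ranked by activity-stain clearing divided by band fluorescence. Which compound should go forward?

The ranking is useful only if the clearing belongs to the mutant. In this system, the EGFP fusion and the cells' mouse SOD1 lie too close together to quantify accurately. Host activity enters the score unseen by the fluorescence scan. A compound could therefore win by increasing mouse SOD1 activity, or merely by reducing the amount of fusion in the denominator.

Build the assay around mutant SOD1-tdTomato. Experience with that tag shows that its activity bands can be measured apart from the host's, although no direct test has ranked the two tags for accuracy.

Run compound-treated, vehicle-treated and untransfected samples through a 4.5% stacking and 7.5% resolving gel, both at pH 8.8. Use 60 V for 30 minutes and 125 V for the next 2.5 hours, at 4°C throughout. Capture fluorescence before staining the same gel. Score each sample as fusion clearing over matching fluorescence, with the mouse band excluded. Advance the compound that most consistently improves this score over vehicle.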